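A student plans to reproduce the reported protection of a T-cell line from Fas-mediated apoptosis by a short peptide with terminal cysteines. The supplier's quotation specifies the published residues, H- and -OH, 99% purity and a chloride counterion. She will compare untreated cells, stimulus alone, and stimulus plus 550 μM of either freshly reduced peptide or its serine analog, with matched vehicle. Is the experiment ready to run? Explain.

Model answer: Synthesis by-products are a natural worry at such a dose, but 99% purity makes them an unlikely problem. The weak point is that only part of the reagent's identity has been matched to the report. Molecules with the same building blocks can act differently because of groups that their everyday names leave out.

H- and -OH denote free termini, whereas a published sequence often stands for a capped peptide. With terminal cysteines, the capped form can protect and the free form can cause severe damage, by a mechanism that remains unknown. She should expect toxicity rather than rescue. Lacking peptide-only wells, she could assign those deaths to Fas and declare the report irreproducible. The serine analog would give no warning, since it is harmless even uncapped.

The experiment is therefore not ready. She should check the termini in the original methods and order both peptides N-acetylated and C-amidated. She should then test peptide alone at about 10 to 600 μM, with the assay's medium, density and duration, and attempt protection only where viability stays at about 90% or above.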